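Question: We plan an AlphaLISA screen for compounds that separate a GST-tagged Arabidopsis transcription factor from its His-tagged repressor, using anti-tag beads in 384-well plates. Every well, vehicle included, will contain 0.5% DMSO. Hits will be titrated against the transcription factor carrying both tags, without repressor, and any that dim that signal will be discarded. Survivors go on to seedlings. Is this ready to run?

Best answer: Solvent effects are the usual worry, but equal DMSO in every well takes care of those. I would look at the rejection step, where the control includes one of the proteins you hope to hit. Removing a partner removes the interaction, but leaves the remaining protein's binding sites, so a real ligand may still change the readout.

Here that protein is your transcription factor. GST dimerises, so some signal could arise between molecules, and a ligand might alter their association. That explanation is unproven, but true binders can inhibit such controls in HTRF, and I would suspect the same with beads. You could discard your best compounds as artefacts.

Activity without the repressor doesn't establish interference, so hold those hits until you have tested His-tagged GST alone. Titrate the dual-tagged factor to match the primary signal, then use His-GST at that same concentration, with identical beads and buffer. Run dose responses in all three assays. Reject compounds that inhibit His-GST at concentrations comparable to the primary assay. Where His-GST stays flat, keep the compound and measure its binding to the GST-free factor by thermophoresis or SPR.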